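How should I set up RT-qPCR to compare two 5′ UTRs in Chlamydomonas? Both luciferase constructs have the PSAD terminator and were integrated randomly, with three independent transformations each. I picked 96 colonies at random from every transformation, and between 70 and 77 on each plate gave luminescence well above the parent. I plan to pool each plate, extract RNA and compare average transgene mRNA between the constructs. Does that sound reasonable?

Yes, go ahead and pool them.

Pooling causes trouble when most resistant colonies fail to express, which is common in this alga. The signal is roughly the expressing fraction multiplied by its mean level, plus background. When expressers are rare, background can dominate and pull mRNA ratios toward one, even while luciferase shows a difference. In that case you would screen equal numbers and extract only the top few clones per construct.

However, about three quarters of your clones express, for both constructs and in every transformation. There is little dilution, and choosing the brightest would stop you measuring the average you want.

1. Grow the clones under matching conditions and combine roughly equal cell numbers from every well of a plate. Do this soon, as expression can decline with time.
2. Keep the transformations separate, giving three biological samples per construct. Repeated qPCR wells are only technical replicates.
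3. Harvest at the same density and time of day, saving some of each culture for luciferase.
4. Extract RNA, treat it with DNase and reverse-transcribe equal amounts. Include the untransformed parent and reactions without reverse transcriptase.
5. Amplify the transgene and a stable reference gene, using primers with efficiencies near 100%.
6. For each pool, calculate ΔCq = transgene Cq − reference Cq. Subtract the control construct's mean ΔCq to get ΔΔCq, and report 2^(−ΔΔCq). Do your statistics on the ΔCq values.
7. Present this as a comparison of unselected populations, with pool activity and the fraction expressing alongside.

Experience with pools differs among labs, and the evidence on when they fail is slim, so run the usual checks on your own samples. Transgene amplification should appear well before anything in the negative controls. Also see whether mRNA tracks luciferase. A UTR can affect translation, but a mismatch alone would not prove that it does.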